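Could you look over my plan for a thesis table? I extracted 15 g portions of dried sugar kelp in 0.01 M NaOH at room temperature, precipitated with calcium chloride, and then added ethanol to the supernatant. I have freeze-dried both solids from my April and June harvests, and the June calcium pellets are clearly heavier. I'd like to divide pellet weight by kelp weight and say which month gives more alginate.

Measure the sugars before ranking the months. Such weak alkali can give pellets that are mostly non-alginate, with fucose exceeding mannuronic acid. Weight could overstate yield severalfold, perhaps tenfold, though that size is poorly established.

Wash, dry, weigh and hydrolyse both solids, since alginate can escape into the ethanol fraction. Quantify fucose and both uronic acids by anion-exchange chromatography, correcting for recovery with a known alginate. Yield (%) is 100 × solid mass × 0.907 × summed corrected mannuronic and guluronic mass fractions ÷ dry kelp mass. Head each column according to its measured composition.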